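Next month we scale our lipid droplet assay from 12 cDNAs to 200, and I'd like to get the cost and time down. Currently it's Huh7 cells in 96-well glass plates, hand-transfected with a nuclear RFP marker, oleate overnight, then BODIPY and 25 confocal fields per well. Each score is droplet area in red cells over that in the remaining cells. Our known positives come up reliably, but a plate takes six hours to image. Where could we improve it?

Cut the imaging first, since 25 confocal fields is probably more than you need.

- Reanalyze existing plates using 4, 6 and 9 fields per well, and keep the fewest that separate your weakest positive from controls. Six would take about 90 minutes per plate.
- Try a single plane at 20×, or widefield. If droplets blur together, check whether integrated BODIPY intensity per cell recovers your positives.
- Array the DNA at one concentration and transfect by multichannel from a master mix.
- Screen in duplicate, about six plates with controls on each, then confirm hits with your current protocol.

Keep the within-well ratio, which absorbs staining variation, but also compare red and non-red cells with their counterparts in RFP-only wells, since a cDNA that affects neighboring cells could flatten or reverse its ratio. Fix with formaldehyde so droplets don't change during imaging. Moving to 384 wells probably only pays if more screens follow.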